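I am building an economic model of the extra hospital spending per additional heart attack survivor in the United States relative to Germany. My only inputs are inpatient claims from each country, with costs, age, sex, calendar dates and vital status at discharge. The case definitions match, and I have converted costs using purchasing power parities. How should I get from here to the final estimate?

Repair the survival difference before dividing by it. American emergency department deaths may be billed outside inpatient claims, while German ones normally appear there. That exaggerates any American survival advantage and makes each additional survivor look cheaper.

Drop all stays with identical admission and discharge dates from both countries, survivors included. Recompute mortality as remaining deaths over remaining cases, and calculate mean costs for those same patients. Standardize by age and sex, then divide the cost difference by the survival difference. Present the unrestricted estimate too, noting that the restricted one omits arrival-day deaths.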